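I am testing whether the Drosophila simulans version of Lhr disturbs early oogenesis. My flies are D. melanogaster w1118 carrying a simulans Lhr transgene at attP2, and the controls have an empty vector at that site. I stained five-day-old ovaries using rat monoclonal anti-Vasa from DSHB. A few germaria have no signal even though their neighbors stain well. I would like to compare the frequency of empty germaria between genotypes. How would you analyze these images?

Your existing stain is suitable for that comparison. The monoclonal becomes misleading when germ cells carry a simulans vasa allele and make only its product, as can happen in the germaria and youngest egg chambers of melanogaster–simulans F1 females. Those ovaries need an antibody that recognizes both species' proteins. Your flies have only Lhr from simulans. Both copies of vasa are melanogaster, so there is no simulans Vasa for the antibody to overlook.

Code the image files so that you score without knowing the genotype. Inspect complete stacks, exclude torn tips by a rule set in advance, and call a germarium occupied when it contains cells with cytoplasmic Vasa. For each female, divide the occupied count by the total examined. Compare genotypes with the female as the replicate, because germaria from one animal are not independent.

In your methods, identify the antibody and explain how ovaries were picked. You can read intact, unlabeled germaria beside well-stained neighbors as empty in the ordinary way.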